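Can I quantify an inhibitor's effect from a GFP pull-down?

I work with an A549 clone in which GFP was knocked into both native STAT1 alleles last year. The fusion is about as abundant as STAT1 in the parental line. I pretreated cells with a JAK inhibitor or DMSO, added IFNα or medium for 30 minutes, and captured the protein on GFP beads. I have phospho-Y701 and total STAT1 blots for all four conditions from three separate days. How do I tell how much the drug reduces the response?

Your fusion is expressed from its own locus at the parental level, and that makes the standard calculation appropriate.

Tagged STAT1 needs extra care when it is transiently overexpressed. Excess protein can acquire Y701 phosphorylation even without IFNAR1, and beads recover that background along with the real signal, making induction look weak or a broken pathway look functional. This rests on limited evidence and does not happen in every lab, so plasmid users should check untreated and receptor-knockout cells. Your clone has no such excess, and you can use the blots you already have.

Using unsaturated images, divide phospho-Y701 by total STAT1 in each pull-down lane. Divide the IFNα ratio by the matching medium-only ratio, once for DMSO and once for inhibitor. Compare those fold inductions within each day, then summarize across the three days. If the resting bands are undetectable, compare the stimulated ratios directly.

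An effective dose should bring the stimulated signal down toward baseline, and you can read that as reduced interferon signaling.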